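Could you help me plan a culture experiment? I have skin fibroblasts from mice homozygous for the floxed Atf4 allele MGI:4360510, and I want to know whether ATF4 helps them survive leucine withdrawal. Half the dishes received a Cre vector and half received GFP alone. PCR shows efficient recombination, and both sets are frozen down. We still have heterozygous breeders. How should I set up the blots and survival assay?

In a Cre versus GFP experiment, the difference comes from whatever gene activity Cre had left to remove. Your cells may have none. This allele has been reported to be null without Cre because its cassette disrupts the first splice donor, a fault that recombination PCR misses. The evidence is limited to one colony, so check your fibroblasts.

1. Derive cells from wild-type and homozygous littermates, and give them no Cre.
2. Treat both with thapsigargin or vehicle, since resting cells contain little ATF4. Confirm the stress by PERK phosphorylation.
3. Blot for ATF4, subtract background and normalize to loading. Divide the induced homozygote signal by the induced wild-type signal.
4. Sequence the insertion junctions, looking closely at the donor after exon 1.

If the ratio is near one, the mice are normal and Cre removes the band, run your survival assay. A partial shortfall calls for wild-type controls throughout. If it is near zero, both frozen sets are deficient, so compare homozygous with wild-type cells instead. Blank induced wild types mean the assay needs fixing.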